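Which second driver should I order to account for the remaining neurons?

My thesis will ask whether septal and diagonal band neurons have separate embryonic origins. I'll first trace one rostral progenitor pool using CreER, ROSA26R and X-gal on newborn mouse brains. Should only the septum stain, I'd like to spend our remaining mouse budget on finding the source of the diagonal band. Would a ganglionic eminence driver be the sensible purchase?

Hold that order, because an unstained diagonal band could still receive neurons from your first pool. Check Cre efficiency and try neighboring tamoxifen days first, as ROSA26R covers most adult forebrain neurons when suitably driven.

Its coverage varies between labs, and sparse evidence suggests some neurons escape it, so test yours against a separate Tau reporter cross. That reporter labels neurons, though not progenitors. Match dosing, age and section levels over several litters.

If the diagonal band labels consistently, pursue a shared origin. If it remains empty with both, buy the second driver.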